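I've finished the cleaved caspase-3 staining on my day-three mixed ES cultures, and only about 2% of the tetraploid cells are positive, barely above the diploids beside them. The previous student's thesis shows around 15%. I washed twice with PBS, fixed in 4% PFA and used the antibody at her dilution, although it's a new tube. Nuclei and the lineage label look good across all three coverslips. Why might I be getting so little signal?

My first suspicion is that you washed the dying cells away. Apoptotic ES cells round up and detach easily, so two PBS washes can remove most of the positives while leaving a lovely monolayer. Next time, add an equal volume of 8% PFA straight to the medium for 15 minutes, then wash gently. Check whether the previous student washed, or fed shortly before fixing.

The new antibody tube comes next. If your few positives are bright, with condensed or fragmented nuclei, it is probably fine. To be sure, treat a coverslip with 1 µM staurosporine for three to four hours and try her dilution and twice that concentration. Make sure you permeabilised too, for example with 0.1 to 0.3% Triton for ten minutes, since DAPI and a fluorescent lineage label can look good without it.

Otherwise, competition may have been weak or peaked on another day. Check whether the tetraploid fraction actually fell. If it didn't, match her density and mixing ratio, and sample days two to four alongside monocultures.

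One experiment with washed, unwashed and staurosporine coverslips should distinguish these. If cell loss remains a problem, pool the floating and attached cells and stain for flow, gating each population by its label and remembering that tetraploids are larger and easily excluded as doublets.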